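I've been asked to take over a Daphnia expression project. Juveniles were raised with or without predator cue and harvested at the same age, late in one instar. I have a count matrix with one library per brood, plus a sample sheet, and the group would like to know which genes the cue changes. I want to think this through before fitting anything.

Equal age doesn't assure me of equal molt phase. Sub-stages could outweigh the cue and, if unevenly distributed, impersonate it. That evidence is thin, so I'll check by coloring a principal component plot by kkv and nvd1, both high in premolt. If broods separate, I'll compare within sub-stages holding replicates of both treatments. The first principal component of those markers' variance-stabilized counts becomes my phase score, for a likelihood-ratio test of `~ phase + treatment` against `~ phase`. Unless the treatments' scores overlap, I can't credit anything to the cue.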